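A sea urchin embryo carries a narrow band of ciliated cells, confined by two signals, BMP and Nodal. Low doses of Smad6 inhibit BMP and widen the band. Slightly more also suppresses Nodal responses, probably through related machinery, and band identity spreads throughout the outer cell layer. Whenever an inhibitor disturbs two influences on one outcome, its named target gets credit for both.

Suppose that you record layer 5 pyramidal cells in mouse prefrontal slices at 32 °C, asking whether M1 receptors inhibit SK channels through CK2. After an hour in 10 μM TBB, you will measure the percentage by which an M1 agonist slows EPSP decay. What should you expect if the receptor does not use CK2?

Decay also has several influences, so an inhibitor could change it without touching the pathway under test.

| Role | Embryo | Slice |
|---|---|---|
| Inhibitor | Smad6 | TBB |
| Intended process | BMP signalling | CK2 control of SK |
| Second process | Nodal signalling | Possibly NMDA receptor regulation |
| Outcome | Band width | EPSP decay |

You might see an apparent block anyway. In rat hippocampus, TBB can prolong EPSPs independently of SK, leaving little room for an agonist that still inhibits the channels. Percentages conceal that altered start. Findings vary between laboratories, and in cortex this is only a suspicion.

Check by washing TBB onto apamin-treated cells for 20–30 minutes and watching raw decay. Test CK2 dependence on SK tail current, recorded at baseline, in agonist and in 100 nM apamin. If CK2 is unnecessary, the agonist should remove a similar fraction of apamin-sensitive current in TBB and vehicle.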